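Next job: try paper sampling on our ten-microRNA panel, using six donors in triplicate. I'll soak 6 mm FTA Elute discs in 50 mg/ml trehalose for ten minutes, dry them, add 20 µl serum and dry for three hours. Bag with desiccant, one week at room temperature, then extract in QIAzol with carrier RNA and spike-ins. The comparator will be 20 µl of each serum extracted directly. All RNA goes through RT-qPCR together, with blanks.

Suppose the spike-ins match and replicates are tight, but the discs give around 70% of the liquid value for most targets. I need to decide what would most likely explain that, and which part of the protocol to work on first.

The spike-ins go in at extraction, so their agreement shows that purification and RT-qPCR behaved alike, but says nothing about how much serum microRNA left the paper. A consistent 30% shortfall, about half a cycle, across most targets fits a fixed share remaining in the disc.

Could a week at room temperature have degraded that much instead? It would need appreciable nuclease activity or hydrolysis, and both require water. These discs are dried, held in trehalose and bagged with desiccant, and the targets are only about 22 nucleotides long. Decay should be minor over seven days, so refrigeration is unlikely to win back the missing signal.

Incomplete release is the most likely explanation, and I'll work on extraction first. I'll cut up the discs, rehydrate them briefly, and shake them longer in QIAzol, comparing this with the current method on the same sera. I'll also extract the spent discs a second time, since signal recovered there would directly demonstrate retention. Drying and storage can stay as they are.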